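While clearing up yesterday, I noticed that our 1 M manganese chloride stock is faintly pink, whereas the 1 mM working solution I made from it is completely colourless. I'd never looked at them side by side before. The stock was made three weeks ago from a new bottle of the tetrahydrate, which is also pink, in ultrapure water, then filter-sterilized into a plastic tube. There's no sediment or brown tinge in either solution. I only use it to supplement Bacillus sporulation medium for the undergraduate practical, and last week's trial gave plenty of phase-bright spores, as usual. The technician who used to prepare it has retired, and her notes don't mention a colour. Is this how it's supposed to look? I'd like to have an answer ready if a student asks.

Yes, that's exactly how it should look. Dissolved manganese(II) is very pale pink, like the crystals, and it absorbs light so weakly that you only see the colour in concentrated solutions. Your working solution is a thousand times more dilute, so it looks like water. With clear solutions and good sporulation, you can carry on using both.

If a student asks, you could say, "Manganese ions are faintly pink, but the dilute solution has too few for us to see the colour." For a keen chemist, the absorption is weak because the electronic transitions involved are spin-forbidden.

It's worth adding "pale pink is normal" to the notes. Only remake the stock if it turns brown or cloudy or forms a dark sediment, which usually means oxidation.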